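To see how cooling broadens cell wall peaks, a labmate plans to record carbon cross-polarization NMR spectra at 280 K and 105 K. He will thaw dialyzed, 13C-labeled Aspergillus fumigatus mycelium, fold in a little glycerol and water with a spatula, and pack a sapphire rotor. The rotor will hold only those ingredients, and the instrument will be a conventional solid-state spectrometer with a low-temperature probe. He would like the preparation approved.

The preparation is fine. This same thawed, dialyzed mycelium does need grinding for dynamic nuclear polarization, where microwaves transfer polarization from an added radical to nuclei. In that experiment, mixing produces no boost, while grinding in the radical solution produces one of roughly thirty times.

His rotor contains no radical, however, and conventional cross-polarization draws on the sample's own protons at either temperature. He therefore has no microwave enhancement to lose. He should fold in the solvent, pack the mycelium whole and record both spectra in the normal way.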